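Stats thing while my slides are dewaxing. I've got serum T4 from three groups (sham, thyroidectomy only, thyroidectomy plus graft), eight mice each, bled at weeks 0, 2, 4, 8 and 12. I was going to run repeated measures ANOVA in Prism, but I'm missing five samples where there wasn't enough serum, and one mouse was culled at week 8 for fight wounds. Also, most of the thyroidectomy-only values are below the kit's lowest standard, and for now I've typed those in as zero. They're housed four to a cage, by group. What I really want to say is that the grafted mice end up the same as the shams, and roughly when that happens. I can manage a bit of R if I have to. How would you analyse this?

I'd use a mixed model with an equivalence comparison, since a nonsignificant difference doesn't show sameness.

- Replace the zeros with "below quantification limit". Plot and report that group descriptively, and model only sham versus graft.
- Keep the incomplete mice, including the culled one. With week as a factor, fit `lmer(log(T4) ~ group*week + (1|cage) + (1|mouse))`, using unique IDs. Omit week 0 if it's preoperative. If grafted values also fall below the limit, use a censored model in brms.
- Choose a biologically justified margin first, perhaps 80 to 125% of sham, then get weekly graft/sham ratios with 90% intervals from emmeans.
- Date recovery from the first week when the interval stays within that margin.

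With two cages per group, intervals may be too wide for equivalence. If so, report the ratios and intervals, and mix groups within cages next time.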